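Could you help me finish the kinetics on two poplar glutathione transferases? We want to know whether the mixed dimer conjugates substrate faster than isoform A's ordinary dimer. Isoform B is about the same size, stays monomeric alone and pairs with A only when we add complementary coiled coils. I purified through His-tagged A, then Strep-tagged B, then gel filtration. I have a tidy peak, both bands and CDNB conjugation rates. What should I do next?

Find out how much of that peak is AB before making the comparison. A pairs readily with itself and needs a tether to hold B. In such cases, AA can persist through both resins and coelute with AB, possibly making up half the pool.

1. Measure the A:B molar ratio, R, in the assayed material by mass spectrometry with labeled peptide standards. Sample both edges of the peak too. Provided only AA and AB are present, the AB fraction is f = 2/(R + 1).

2. Assay pure AA with the same buffer, temperature and substrate concentrations, expressing all rates per dimer.

3. Compute k_AB = [k_pool − (1 − f) × k_AA]/f, including the uncertainty in f. In an equal mixture, the raw comparison would show only half the true difference between the dimers.

4. Look for a mutation that breaks AA while sparing AB, then recheck composition and activity. This tests the calculation, which assumes that the dimers act independently.

Until you have f, describe your rates as those of a pool with an undetermined AA contribution. The corrected value will apply to the tethered enzyme.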